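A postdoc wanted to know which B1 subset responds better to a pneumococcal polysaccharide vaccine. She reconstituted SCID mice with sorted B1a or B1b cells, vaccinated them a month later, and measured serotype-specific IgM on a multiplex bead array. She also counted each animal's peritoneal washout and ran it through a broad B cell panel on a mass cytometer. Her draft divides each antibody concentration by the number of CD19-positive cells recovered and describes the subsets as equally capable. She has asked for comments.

Most people would begin by dividing by recovered B cells, since engraftment varies. That denominator, however, treats every B cell as the type injected. Over several weeks, B1a recipients can acquire a sizable B1b population, whereas B1b recipients tend to change little. The draft may be comparing a mixture with B1b cells, which could conceal a real difference on any instrument.

I recommend rebuilding the figure around what each mouse contained.

1. Match each serum to the same animal's washout.
2. Select live CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative events. Separate them by CD5 afterward, placing the cutoff with a control lacking that antibody and cells from an intact wild-type mouse.
3. Calculate each subset as live washout cells × its fraction of live events, and graph both counts by injected population. This is the decisive check, because the original comparison holds if phenotypes were preserved.
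4. Measure total IgM alongside specific IgM to confirm that the grafts function.
5. For each serotype, graph IgM against B1a count and then B1b count, marking the groups. Calculate Spearman correlations and look within groups, because their separation alone can produce a pooled trend. If total B1 count predicts equally well, engraftment may be the explanation.
6. Given enough animals and counts that are not strongly correlated, fit log(specific IgM) = a + b × log(B1a + 1) + c × log(B1b + 1), and compare b with c. Otherwise, simply describe the graphs.

Activated cells can move to the spleen and lose CD5, so add splenic antibody-secreting cell counts and unvaccinated recipients. Distinguishing conversion from contaminant outgrowth would take congenic or allotype-marked donors.

Support for this concern comes from little data on one antigen, and findings elsewhere are mixed. Check for drift in these animals, and do not presume that B1b cells lead for any serotype.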